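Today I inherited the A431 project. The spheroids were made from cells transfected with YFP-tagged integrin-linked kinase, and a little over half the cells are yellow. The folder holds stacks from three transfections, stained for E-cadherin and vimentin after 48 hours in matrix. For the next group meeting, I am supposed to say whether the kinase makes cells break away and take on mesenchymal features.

I should measure everything against separate YFP-only spheroids of similar size and transfection efficiency. If none were grown alongside these, I need to repeat the experiment with both conditions.

Using the nonyellow cells would save time, but they have been touching kinase-expressing cells throughout. Should they be the ones breaking away and gaining vimentin, the yellow cells would look comparatively epithelial. I would then announce that the kinase blocks a change it actually provokes.

So my sheet needs three rows per transfection: everyone, yellow and nonyellow. Each gets detached over counted for the kinase, the same fraction for YFP alone, and the first minus the second. The top row answers the question, and the others show who moved.

I'll treat both stains likewise, with matched positions and acquisition settings. Retained E-cadherin won't rule out a partial transition.

I don't know that this kinase affects neighbors, and nonyellow cells could be former expressers. Before claiming that it does, I would have to track labeled, never-transfected cells mixed into both kinds of spheroid.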